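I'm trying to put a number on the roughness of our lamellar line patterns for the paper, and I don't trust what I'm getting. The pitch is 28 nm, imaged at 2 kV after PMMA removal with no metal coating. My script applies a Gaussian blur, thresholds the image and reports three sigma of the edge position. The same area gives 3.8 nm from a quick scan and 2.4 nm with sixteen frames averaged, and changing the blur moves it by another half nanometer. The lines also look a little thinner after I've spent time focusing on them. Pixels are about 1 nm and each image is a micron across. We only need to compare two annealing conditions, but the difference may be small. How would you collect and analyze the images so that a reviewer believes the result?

Report noise-corrected roughness from the power spectral density (PSD). Image noise inflates your values, while blurring removes real roughness.

1. Focus nearby and capture fresh areas, because the beam shrinks the polymer.
2. Fix all settings, using perhaps eight drift-corrected frames. Save them separately and compare early with late frames for damage.
3. Collect about 20 images per condition across at least three independently annealed samples, alternating conditions.
4. Fit edge profiles without smoothing along the lines, excluding defects and detrending identically.
5. Average the edge PSDs, subtract the flat high-frequency noise floor and integrate over a stated range to obtain three sigma.
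6. Report the spectra and the difference with a confidence interval, treating samples as replicates.

Showing that four and eight frames agree after correction should reassure a reviewer.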